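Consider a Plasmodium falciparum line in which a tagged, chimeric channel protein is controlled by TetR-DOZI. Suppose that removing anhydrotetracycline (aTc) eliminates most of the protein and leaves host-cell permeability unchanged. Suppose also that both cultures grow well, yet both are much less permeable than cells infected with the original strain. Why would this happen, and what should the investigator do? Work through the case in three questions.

The usual analysis treats the +aTc culture as normal and asks what withdrawal changes. Its flaw is that any defect shared by both cultures disappears from view.

Question 1. What is happening, and how much of the reason is known?

A line of this kind can be impaired even on aTc, and losing about 90% of the protein can make no detectable further difference. This happens in a CLAG3 knockdown clone, although a complete knockout removes about two-thirds of permeability. The reason is unsettled. Translation may be incompletely rescued, the altered protein may work poorly, blasticidin S selection may have lingering effects, or the clone may be peculiar. The protein left after withdrawal may be enough to sustain the remaining transport. None of this shows that TetR-DOZI lines are commonly impaired.

Question 2. How should the deficit be measured?

Grow the unmodified parent and the engineered line together, each with and without 2 μM aTc. In at least three independent trials, time the lysis of stage-matched cultures in 280 mM sorbitol without inhibitor. Calculate permeability as 1/half-time. Compare each engineered arm with the parent before comparing the arms with each other. If aTc affects the parent, adjust the dose or correct for the effect. This establishes the size of the gap, but not its cause.

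Question 3. What should follow?

Blot the +aTc line against the parent with an antibody to the native protein. Try a second clone or a tag-only line before blaming protein quantity. Do not rely on more aTc, because limited evidence from the CLAG3 clone suggests that 4 μM is toxic and does not restore transport. A knockout in the same background is a workable next test, at the cost of another line. Check paralogue transcripts too, since another gene may compensate. Meanwhile, report an impaired line in which depletion had no detectable further effect, and do not call the protein dispensable.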